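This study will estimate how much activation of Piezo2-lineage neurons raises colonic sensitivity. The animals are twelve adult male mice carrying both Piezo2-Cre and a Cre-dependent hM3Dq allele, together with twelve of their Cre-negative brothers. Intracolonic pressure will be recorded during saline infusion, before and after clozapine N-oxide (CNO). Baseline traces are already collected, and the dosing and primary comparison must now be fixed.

The usual approach is to give intraperitoneal CNO to the transgenic cross, and its flaw is that it activates the whole Piezo2 lineage. In females, this causes dyspnea or death, and neither smaller doses nor intrathecal delivery has offered a workable alternative. They need receptor expression confined to colonic afferents. Every animal enrolled here is male, however, and males tolerate 1–3 mg/kg, so we will use the standard design.

1. Each mouse will receive 2 mg/kg CNO intraperitoneally, with routine welfare observation.
2. An operator blinded to genotype will repeat the recording within one to two hours, at a consistent interval and the original infusion rate.
3. Each animal will contribute one value, its mean pressure amplitude after CNO minus its baseline mean.
4. We will compare these changes between genotypes with Welch's t-test and report the difference with its 95% confidence interval. The Cre-negative group accounts for repeated infusion and receptor-independent drug effects.

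Our conclusions will apply to lineage-wide activation in males.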